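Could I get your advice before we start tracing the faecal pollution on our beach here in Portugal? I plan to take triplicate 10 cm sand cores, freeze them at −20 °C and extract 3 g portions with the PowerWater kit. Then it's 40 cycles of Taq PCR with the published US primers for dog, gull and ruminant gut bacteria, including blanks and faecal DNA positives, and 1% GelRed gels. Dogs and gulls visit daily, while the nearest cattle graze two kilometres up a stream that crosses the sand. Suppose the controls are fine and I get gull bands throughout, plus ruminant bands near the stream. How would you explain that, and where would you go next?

Gull bands throughout would fit birds that roam the whole beach every day. Ruminant bands near the stream also make sense, because running water can cover two kilometres in roughly a few hours, while these bacterial markers generally last for days.

I do wonder whether US primers would recognise the right hosts in Portugal, since gut flora vary between places. But these markers follow host diet and gut physiology, which gulls and cattle share across the Atlantic, and a failure to recognise local strains would give you missing bands. To mislead you here, the primers would have to amplify some other animal's bacteria in just the places you'd expect the intended hosts. If the ruminant pair were picking up dogs or gulls, you'd see it across the beach, and gulls are much the likeliest source of a widespread gull signal. So that wouldn't change my reading.

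The bands show presence, so ranking the two inputs will take counts. The ruminant one also has a route you can follow. I'd sample water and sediment above and below the pasture and down to the beach, in dry weather and after rain, pairing marker qPCR with enterococci counts there and in sand away from the stream.

My explanation would be that gulls are contaminating the sand directly, while the stream brings in ruminant faeces, most probably from those cattle. Head upstream next.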